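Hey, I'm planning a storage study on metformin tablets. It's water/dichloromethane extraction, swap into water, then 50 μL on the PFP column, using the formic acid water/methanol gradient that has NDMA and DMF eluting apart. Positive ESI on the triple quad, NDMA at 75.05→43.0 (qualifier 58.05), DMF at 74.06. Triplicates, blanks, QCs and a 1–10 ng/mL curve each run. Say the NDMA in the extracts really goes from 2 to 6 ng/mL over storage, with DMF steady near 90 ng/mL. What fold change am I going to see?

You should see about a threefold increase, from roughly 2 to 6 ng/mL, give or take your normal replicate scatter.

The thing that could have spoiled it is DMF. Its natural carbon-13 and nitrogen-15 isotopologues appear at about m/z 75.06, which a triple quad can't distinguish from NDMA's precursor. They make up roughly 4% of the DMF, so at 90 ng/mL there is a few ng/mL of that material. If it coeluted, whatever passed through your transition would add a constant signal to both time points and pull the ratio below three. But your gradient separates the two compounds, so that signal falls at DMF's retention time, outside the NDMA peak you integrate. For the same reason, DMF won't be in the source to suppress NDMA ionisation.

Both concentrations sit inside your 1–10 ng/mL curve, and any proportional matrix effect shared by the extracts cancels in the ratio. Expect the NDMA peak to triple, with a consistent qualifier ratio, while the DMF peak stays flat.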